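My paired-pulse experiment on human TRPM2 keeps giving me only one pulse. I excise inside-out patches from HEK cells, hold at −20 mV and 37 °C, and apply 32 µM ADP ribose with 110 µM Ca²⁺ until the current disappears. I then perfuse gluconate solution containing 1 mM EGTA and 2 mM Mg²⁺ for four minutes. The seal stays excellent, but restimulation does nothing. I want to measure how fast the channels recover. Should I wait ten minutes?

Change the wash before lengthening it. EGTA leaves roughly nanomolar Ca²⁺, too little to activate the channel but apparently enough to keep its inactivated state occupied. You need low picomolar levels.

Make 140 mM Na-gluconate, 10 mM PIPES and 10 mM CDTA, brought to pH 7.1 with NaOH. Drop your Mg²⁺, since it competes for CDTA, and exclude ADP ribose, which stabilizes the Ca²⁺-bound inactivated state. Put 10 µM dioctanoyl-PIP₂ and 200 µM AMP in all bath solutions, and 1 mM EGTA in the pipette.

Inactivate as before, then switch quickly to CDTA. Probe for 1–2 s at perhaps 10, 60 and 240 s. Use few probes, because rescued channels inactivate unusually fast. Fit normalized peaks against accumulated wash time, excluding pulses, and report both time constant and plateau. Only part of the current is likely to return.

The evidence in human channels is still qualitative, so run four minutes of EGTA followed by four of CDTA on one patch. A response only after CDTA supports trapped Ca²⁺ as the explanation.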